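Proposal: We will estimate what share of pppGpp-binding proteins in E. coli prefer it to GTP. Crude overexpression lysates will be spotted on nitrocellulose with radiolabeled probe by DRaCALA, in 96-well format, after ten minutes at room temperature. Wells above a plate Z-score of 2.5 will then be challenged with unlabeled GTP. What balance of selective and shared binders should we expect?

Review: Only candidates that clear a fixed bar ever get classified here. Such a bar favors conspicuous positives, so the survivors misrepresent the population. Counting visible mammary organoids has this weakness: progenitors that make tiny clones are scored as absent until the apparently empty wells are replated.

Your inconspicuous class may be the selective binders. Host GTP-binding proteins probably raise the background, while overexpressed ones widen the plate's spread and depress other scores. I would expect your selective share to err low, although the evidence is too thin to say by how much.

Please use GTP to find binders as well as to sort them. Screen the entire library twice, without competitor and with 100 µM unlabeled GTP, which can bring selective proteins above the cutoff. Calculate Z separately for each plate and condition, and advance wells exceeding 2.5 in either, since competition hides proteins that bind both nucleotides. Confirm them with purified protein before calculating the share.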